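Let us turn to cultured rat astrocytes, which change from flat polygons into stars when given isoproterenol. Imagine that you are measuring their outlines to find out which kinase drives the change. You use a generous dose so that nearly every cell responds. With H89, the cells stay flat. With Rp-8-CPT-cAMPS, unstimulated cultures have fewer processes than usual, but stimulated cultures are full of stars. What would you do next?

Most people would trust the cleaner drug and start screening H89's other targets. But the cleaner drug has to compete with cAMP, and you have just flooded the cells with cAMP. Its effect at rest hints that it can win an easier contest.

So hold its concentration steady and titrate isoproterenol downward, including a third or a quarter of your original dose. Find a dose where vehicle cultures still plainly respond. Then ask whether the drug reduces the shape change, always measuring from unstimulated cells given the same drug.

Would you skip this for a Gi-coupled receptor? You should not. CXCL12 uses Gi, yet promptly pushes cAMP up in CEM T cells, partly by way of calcium.

The evidence for this dosing approach is mostly pharmacology in those T cells, so test it in your astrocytes. A biosensor should show PKA switching on before the shape changes and escaping the antagonist at high isoproterenol. An independent inhibitor that does not compete with cAMP should also block the response. If stars form with PKA demonstrably off, start your screen.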